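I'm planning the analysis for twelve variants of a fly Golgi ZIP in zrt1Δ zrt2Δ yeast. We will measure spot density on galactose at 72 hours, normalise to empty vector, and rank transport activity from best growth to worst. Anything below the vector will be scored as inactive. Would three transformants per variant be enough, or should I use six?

Replication helps only if the score runs in the right direction. Yours equates activity with benefit, but redistributing a nutrient inside a cell can do damage, both where it is removed and where it accumulates.

A Golgi ZIP can reduce growth even in this zinc-poor host, probably because the cytosol receives too much. Not every ZIP need behave so, but if yours does, dead variants could top the ranking while active ones are rejected.

Start with three transformants, and spend the spare plates on galactose containing the cell-permeable chelator TPEN at 20 µM, or less if the vector strain struggles. This tells you more than added zinc, which might aggravate any sickly strain. Compare each variant's raw growth with and without TPEN, since a falling vector value would inflate your ratios. Score slow variants that truly recover as consistent with zinc transport into the cytosol, and those that don't as unresolved.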